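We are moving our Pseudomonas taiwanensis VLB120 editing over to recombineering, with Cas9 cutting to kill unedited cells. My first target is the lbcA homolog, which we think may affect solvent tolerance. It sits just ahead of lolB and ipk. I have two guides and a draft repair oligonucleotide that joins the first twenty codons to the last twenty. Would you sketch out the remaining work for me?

Change the repair template first. Your scarless allele could reduce expression of the essential lolB and ipk despite staying in frame. With Cas9 killing unedited cells, you might recover only escapers.

Use a double-stranded or plasmid donor that substitutes aacC1 and its promoter for lbcA, facing lolB, with no terminator. Spare lolB's translation signals, select on gentamicin, verify the replacement, and never remove the marker. Its promoter may sustain the neighbors. That idea rests on one locus in P. aeruginosa, so measure both downstream transcripts in your edited strain.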